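To make protein in yeast extract, you must choose an energy supply, usually by comparing candidates in desalted extract. Creatine phosphate wins there, but fructose-1,6-bisphosphate can win if desalting is skipped. It relies on the extract's own glycolysis, which probably needs small molecules that desalting removes.

Screens of wall-digesting antibacterial enzymes have a similar weakness. A construct that looks inactive in near-neutral Tris can kill in slightly more alkaline Tris, for no known reason, and related constructs have their own preferences. In both jobs, a score partly measures how well the chosen conditions fit the candidate.

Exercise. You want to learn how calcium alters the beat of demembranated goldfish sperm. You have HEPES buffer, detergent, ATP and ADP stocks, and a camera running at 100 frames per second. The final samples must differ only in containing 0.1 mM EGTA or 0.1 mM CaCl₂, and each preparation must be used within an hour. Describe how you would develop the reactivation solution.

Solution. Two treatments must share a background that may fit them unequally. Flagella with and without calcium are the candidates, and ATP concentration corresponds to extract processing or pH. Developing the solution in EGTA alone could make calcium seem to forbid beating when it really reshapes it. Unlike the energy supplies, these candidates cannot each have their own recipe, because ATP itself changes the beat.

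Zebrafish show which treatment to accommodate. Their sperm beat faster as ATP increases, but a smaller proportion start, and at this calcium level 150–200 µM can prevent beating altogether. The cause is unknown, and many species do well at millimolar ATP, so goldfish need their own test.

Prepare 50, 100, 150 and 200 µM ATP in each solution, holding ADP at 50 µM to lessen frequency variation. Record the proportion beating and the frequency separately, extending the series if the proportion stays high. Use for both treatments the concentration that sustains the most cells in calcium.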